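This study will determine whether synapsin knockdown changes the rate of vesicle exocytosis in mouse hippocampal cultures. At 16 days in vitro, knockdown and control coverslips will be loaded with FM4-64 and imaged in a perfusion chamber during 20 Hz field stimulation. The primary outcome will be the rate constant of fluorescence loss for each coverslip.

The usual first choice is to fit decays recorded in plain flowing saline. However, FM4-64 can remain membrane-bound through vesicle retrieval, making exocytosis appear slower. We will therefore perfuse the dye scavenger Advasep-7 at 1 mM during the wash, the baseline, and every stimulus train. Because findings differ among laboratories, we will verify in both groups that FM2-10, which dissociates faster, destains no faster under these conditions. If it is faster, we will improve clearance before comparing the groups' fractional rates, k = −(dF/dt)/F.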